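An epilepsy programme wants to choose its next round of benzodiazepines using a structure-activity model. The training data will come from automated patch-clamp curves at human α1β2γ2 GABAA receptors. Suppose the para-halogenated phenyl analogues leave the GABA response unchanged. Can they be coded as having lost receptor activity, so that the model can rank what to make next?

**Problem.** That coding could merge two different behaviours. Some 4′-halogenated benzodiazepines produce little net change at α1β2γ2 but lower the current by about a quarter to two-fifths in the presence of flumazenil. A model given only zeros would learn that the substitution abolishes activity, and could carry that error into the next round.

**Test.** Before training, obtain paired curves for the flat analogues, spanning 0.96 to 3000 nM with and without 3000 nM flumazenil. Use four independent experiments or more, pre-apply the compounds, and give each arm its own vehicle reference. Check flumazenil against diazepam. Look for responses beneath that of GABA plus flumazenil.

**Confirmation.** In the same cells, measure GABA, add flumazenil, then add 3000 nM analogue. Correct for rundown using parallel flumazenil wells without analogue. The last response should lie clearly below the other two. If it only erases a flumazenil-induced increase, retest with an antagonist that leaves the baseline steady.

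**Resolution.** Encode what was measured, since these curves locate no binding site. Train on two separate outcomes, modulation alone and inhibition with flumazenil, and postpone the synthesis ranking until the flat analogues have both.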